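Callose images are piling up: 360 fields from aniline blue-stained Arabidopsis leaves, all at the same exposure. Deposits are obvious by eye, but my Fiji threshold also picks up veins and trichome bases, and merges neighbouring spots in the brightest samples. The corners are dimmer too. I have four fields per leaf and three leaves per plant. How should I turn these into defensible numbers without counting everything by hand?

I'd train a pixel classifier in ilastik, or Trainable Weka Segmentation if you prefer staying in Fiji, then batch count its output. It uses shape and texture cues, so it can reject veins and trichome bases that a threshold can't.

First fix the corners by dividing each image by a flat-field reference, or estimate one with BaSiC. Train on 10 to 15 images spanning your treatments, labelling callose, background, veins and trichomes. In a Fiji macro, threshold the callose probability at about 0.5, split touching spots with Watershed, and run Analyze Particles with size limits taken from real deposits. Exclude veins and trichomes from the measured tissue area too.

Report deposits per mm² and percentage area covered. If the brightest spots are saturated or still merge, use area as the main measure throughout, since counts will underestimate strong responses.

Before running everything, count about 20 fields outside the training set by hand, blind to treatment, and check agreement from weak to bright samples. Then freeze the settings and save outline overlays for every image. If veins still slip through, mask them manually while blinded.

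Average fields within leaves, then leaves within plants. Your 360 fields represent 30 plants, so plot and test one value per plant.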